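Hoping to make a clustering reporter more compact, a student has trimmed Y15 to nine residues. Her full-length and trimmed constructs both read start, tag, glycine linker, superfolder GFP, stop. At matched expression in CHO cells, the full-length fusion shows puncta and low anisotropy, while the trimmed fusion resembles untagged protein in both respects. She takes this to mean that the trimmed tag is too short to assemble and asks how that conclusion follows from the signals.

Polarized light preferentially excites fluorophores aligned with it. GFP rotates little before emitting, so isolated molecules give strongly polarized light. Packed molecules pass energy to differently oriented neighbors, which evens out the parallel and perpendicular intensities, I∥ and I⊥. Dividing their difference by total emission gives r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), after background subtraction and with G correcting detector bias. Assembly therefore lowers r, and unchanged r suggests little assembly.

Blaming length requires that the tag had a fair chance to work. A tag at the extreme C-terminus can fail because of its position, in which case one moves it forward or appends HA. Both of her tags already sit at the N-terminus, so that explanation is excluded. Monomeric cargo can also look diffuse while clustered, but r would then fall, and her full-length fusion shows that this cargo can form puncta.

Her ordinary reading therefore stands. With position, cargo and expression held equal, the trimming accounts for the loss. She should keep all fifteen residues and continue with her present layout.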